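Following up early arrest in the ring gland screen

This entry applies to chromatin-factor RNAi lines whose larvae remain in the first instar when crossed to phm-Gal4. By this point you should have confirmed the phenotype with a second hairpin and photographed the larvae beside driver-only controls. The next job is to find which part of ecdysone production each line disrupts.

1. Feed knockdowns and controls vehicle, cholesterol, 7-dehydrocholesterol, ecdysone or 20-hydroxyecdysone. Include 5β-ketodiol and 5β-ketotriol where possible, because they separate late blocks from general weakness.
2. Run npc1a RNAi with cholesterol at 40 µg per ml of food to show true supply rescue.
3. **Record every animal's instar and size on day 5 at 25°C.** Merely beating vehicle at L2 locates nothing, because surplus substrate lets residual enzymes support one molt. Keep cholesterol groups to check completion.
4. Calculate (precursor − vehicle)/(ecdysone − vehicle) from L3 fractions, so that one means matching the hormone. Troubleshoot poor ecdysone rescue first. Judge against replicate variation, since no threshold is validated.
5. Interpret the whole series. Normal development on cholesterol suggests defective supply, a sudden jump marks the last limiting step, and a gradual climb suggests broadly reduced activity.
6. Check nvd, spok, sro, phm, dib and sad transcripts, because these patterns have limited support and dosing can mimic a climb. Dissect L3 ring glands, delaying RNAi until L2 with temperature-sensitive Gal80, since gland size confounds whole-body measurements.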